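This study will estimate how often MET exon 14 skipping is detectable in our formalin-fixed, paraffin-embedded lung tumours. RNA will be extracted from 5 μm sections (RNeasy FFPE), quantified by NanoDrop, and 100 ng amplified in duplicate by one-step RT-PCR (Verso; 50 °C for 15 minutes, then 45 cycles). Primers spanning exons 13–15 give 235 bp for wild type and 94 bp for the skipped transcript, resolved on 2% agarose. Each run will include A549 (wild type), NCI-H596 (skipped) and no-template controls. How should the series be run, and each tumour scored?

If your frequency came out wrong despite perfect controls, I would suspect the RNA's length. A549 and H596 supply intact RNA, whereas formalin often leaves fragments of roughly 100–200 bases, which NanoDrop counts regardless. Many blocks will therefore amplify 94 bp far better than 235 bp.

That is enough to mislead in both directions. A degraded wild-type tumour may give nothing, while trace background skipping, favoured over 45 cycles, may give a convincing lone 94 bp band. True skipping occurs in only roughly 3% of non-small-cell tumours, so a few such calls would seriously distort your estimate.

Before running the series, add a wild-type exon 13–14 junction assay of about 94 bp and a similarly short reference transcript. Preferably measure these and the skipped junction by RT-qPCR, setting input and skipped-fraction cut-offs with fixed, embedded cell pellets and known negative blocks.

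Score a tumour positive when both duplicates exceed the skipping cut-off, confirming by junction sequencing or an independent assay. Score it negative when RNA and tumour content are adequate and skipping falls below the cut-off. Repeat discordant samples, and exclude failures from the denominator as unevaluable. A missing 235 bp band alone does not establish loss of wild-type transcript.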